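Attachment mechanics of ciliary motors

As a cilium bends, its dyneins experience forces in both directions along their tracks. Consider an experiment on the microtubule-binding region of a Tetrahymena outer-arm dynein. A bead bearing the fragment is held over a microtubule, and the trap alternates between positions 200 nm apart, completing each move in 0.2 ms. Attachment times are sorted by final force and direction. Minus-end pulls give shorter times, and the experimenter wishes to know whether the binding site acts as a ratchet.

The telling detail is the 0.2 ms move. At 1 mm/s, even a soft trap can apply tens of thousands of piconewtons per second. Such loading may change how a bond fails, so unequal lifetimes at equal plateaus do not establish a ratchet, however many are recorded.

The remedy is to load slowly. Fix the trap and sweep the stage both ways, with stiffness times speed near 5–6 pN/s. Retain attachments formed at zero force, and obtain the actual loading rate r(F) from linear fits over the 200 ms before rupture. Each direction's detachment rate is k(F) = r(F)p(F)/S(F), where p is the rupture-force density and S the surviving fraction. Bootstrap the uncertainty and compare force distributions by a Kolmogorov–Smirnov test. Verify the fragment's conformation, and include a known asymmetric motor as a control.

If ramp and jump rates disagree in either direction, the asymmetry must be reported as protocol dependent. Evidence for this effect is limited to one dynein fragment, and its mechanism is unsettled. Varying the move time helps to probe it.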